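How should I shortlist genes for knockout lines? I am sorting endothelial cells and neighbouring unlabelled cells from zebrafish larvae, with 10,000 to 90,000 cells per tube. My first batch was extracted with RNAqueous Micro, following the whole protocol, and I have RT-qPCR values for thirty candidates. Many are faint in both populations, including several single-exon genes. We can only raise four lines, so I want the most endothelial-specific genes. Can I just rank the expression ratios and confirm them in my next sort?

Best answer: First establish that those faint signals come from RNA. RNAqueous Micro's bundled DNase can leave genomic DNA, some of which survives even a second digest. Your single-exon assays will count it as transcript, so a specific gene can look expressed in both populations. Test your existing RNA as in steps 4 and 5, and prepare the next batch as follows.

1. Use RNeasy Plus Micro. At low input, its gDNA Eliminator column alone removes nearly all DNA, with comparable yield.

2. Sort directly into lysis buffer to protect the RNA and avoid pelleting losses. Maximum cells = buffer volume / measured volume per sorted cell. At 4.8 nL per cell, 350 µL takes about 73,000 cells, so your largest samples would need more buffer.

3. At your real input, make about five extractions with the removal step and five without. Split each eluate and treat half with a heat-labile double-strand-specific DNase, such as Heat&Run.

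4. Run qPCR on 2 ng of each RNA without reverse transcription, including no-template controls. Assay a reference gene with primers that amplify genomic DNA, and also a multicopy repeat, which detects residue the gene misses. Within each assay, the fraction remaining is approximately 2^(Cq untreated − Cq treated).

5. A weak repeat signal alone means trace DNA, and further digestion is optional. If the gene amplifies too, add the digest and retest. Expect to need this for your RNAqueous batch.

6. Check yield and integrity by high-sensitivity capillary electrophoresis, aiming for a score of at least 8. That score mainly reflects ribosomal RNA, so also assay both ends of one transcript in oligo-dT-primed cDNA. Look for Cq(5′) − Cq(3′) of about one cycle or less, depending on the assay.

Then remeasure and rank your candidates. The kit preference has a narrow basis in whole embryos, so let your pilot decide, and repeat it if tissue or input changes.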